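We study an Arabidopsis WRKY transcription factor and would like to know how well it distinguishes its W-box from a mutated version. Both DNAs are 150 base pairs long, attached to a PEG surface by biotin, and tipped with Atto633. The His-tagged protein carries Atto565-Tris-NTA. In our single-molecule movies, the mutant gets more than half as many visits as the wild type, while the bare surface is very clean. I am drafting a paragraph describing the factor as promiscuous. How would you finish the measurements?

Calling the factor promiscuous now could credit the protein with something the labels are doing. Atto633 on DNA has been reported to bind Atto565-Tris-NTA nonspecifically. A clean surface cannot rule that out, since the dye sits only where your DNA sits. If a fraction a of templates independently shows false events, a true fraction p appears as p + (1 − p)a, drawing your two results together.

The essential change is to clip off the Atto633 before the protein goes in. Moving it farther from the W-box leaves it accessible, and bleaching it leaves a chemical product on the DNA.

1. Order a dye primer with an NdeI site roughly six bases from the 5′ end, and keep the other primer biotinylated. Cleavage will release about ten nucleotides with the dye.
2. Verify that both products are cut just once, with the footprint and its flanks on the tethered side.
3. Load and map one template and then the other in the same field. Include fiducial beads and keep the exposure low.
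4. Choose the enzyme dose and time in a pilot, following spot loss to a plateau beside a no-enzyme chamber. Aim for around 95% removal, and stain a spare digested chamber to see that the DNA remains.
5. Digest your mapped sample with the lasers off and the stage untouched.
6. Flush out enzyme, fragments, and digestion buffer. Take another image, correct drift, and omit any remaining red spots.
7. Begin the movie, add protein, and score the saved locations within a radius based on your measured offsets.

The reported sticking is qualitative and comes from a polystyrene-coated surface, and its persistence after bleaching is unproven. PEG would not be expected to keep two dyes apart, though. Try labeled protein and free label on both cut and uncut mutant DNA, and drop the digestion if it changes nothing. If discrimination stays poor without the dye, your factor may really be promiscuous.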